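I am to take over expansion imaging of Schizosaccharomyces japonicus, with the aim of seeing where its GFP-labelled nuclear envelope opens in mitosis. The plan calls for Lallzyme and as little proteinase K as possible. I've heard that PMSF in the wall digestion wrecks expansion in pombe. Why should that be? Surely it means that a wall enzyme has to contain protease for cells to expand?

The effect itself is solid: at 3 U/ml proteinase K, PMSF with Lallzyme leaves pombe unexpanded, partly expanded or deformed. My explanation runs ahead of that. Lallzyme does contain weak protease, and losing its contribution is my best bet, but PMSF might be impairing wall removal. And "has to" is wrong, since β-glucuronidase can give full expansion with no detectable protease.

For japonicus, I'll leave out PMSF and early detergent, titrate proteinase K afresh on one fixed batch, and keep the brightest evenly expanded condition. Then I'll try 0.05% fresh glutathione at gelation.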